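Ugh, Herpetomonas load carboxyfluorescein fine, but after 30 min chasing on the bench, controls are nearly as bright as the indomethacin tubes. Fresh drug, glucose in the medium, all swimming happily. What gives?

My best bet is that the bench is too cool for much export in 30 minutes. Cells can swim happily while pumping slowly, and indomethacin can't show an effect until the controls lose dye.

1. The chase may be too cool or short, especially after cold washes. Even their growth temperature, usually 26 to 28°C, may hide inhibition, which is much clearer at 37°C in their relative Trypanosoma cruzi. Try both in prewarmed medium, and chase for longer. Herpetomonas may not tolerate 37°C, so check motility and propidium iodide exclusion at each reading.
2. They may be overloaded, which saturates export. Try five- to tenfold less dye, and check that the peaks are on scale.
3. If you load with the diacetate, leftover ester may keep generating fluorescence. Wash twice and chase in a large volume.
4. The dye may be trapped in organelles. If you see spots under the microscope rather than an even glow, load more briefly.

To sort these out, split one washed batch between ice, bench, 28°C and 37°C, each with drug or vehicle, and read at 0, 30, 60 and 120 minutes. Add a lightly loaded pair at both warm temperatures. Buffer everything to the same pH, because carboxyfluorescein dims with acidity.

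If warm controls fade while drug tubes stay bright, you're sorted. If that takes 37°C, keep a 28°C arm to reflect their normal conditions. If both fade relative to time zero in intact cells, inhibition is the problem, so titrate indomethacin up to about 600 µM, watching for toxicity and leaving out serum, which binds it, or try probenecid or MK-571. If nothing fades, try another substrate, such as rhodamine 123 with verapamil.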